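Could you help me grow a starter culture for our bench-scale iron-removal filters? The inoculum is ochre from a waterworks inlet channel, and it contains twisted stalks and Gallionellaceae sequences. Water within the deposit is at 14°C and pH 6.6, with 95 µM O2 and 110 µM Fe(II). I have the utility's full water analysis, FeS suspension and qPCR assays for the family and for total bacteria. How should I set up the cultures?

Give the cells an oxygenated place to land. In liquid they sink with their oxides, and a flat FeS plug leaves them nearly anoxic. A semisolid overlay suspends them, but supplies far less oxygen and iron than your channel.

1. Match the water's Na, K, Mg and Ca. Include 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. After autoclaving, match pH and alkalinity with bicarbonate and CO2.
2. Set 1–2 mL of medium with 0.5% agarose in a 10 mL screw-cap tube.
3. Autoclave 1:1 FeS suspension and medium with 1.3% agarose. Set 0.5–0.8 mL against one side at 45°, leaving a shelf of bare base.
4. Add 4 mL of liquid medium under air.
5. Follow shelf O2 and Fe(II) in uninoculated tubes for two weeks, adjusting plug size or liquid depth toward your channel values.
6. Inoculate 100 µL of 10^-4 to 10^-6 dilutions. After 14 dark days at 14°C, harvest the shelf for qPCR.

Experience with this design comes mostly from one warm spring, so compare your culture's sequences with the ochre's before seeding filters.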